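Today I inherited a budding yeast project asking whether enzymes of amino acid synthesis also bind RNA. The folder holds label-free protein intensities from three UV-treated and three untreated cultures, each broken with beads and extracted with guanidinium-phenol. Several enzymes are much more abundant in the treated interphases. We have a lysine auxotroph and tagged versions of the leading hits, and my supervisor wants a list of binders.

I can only call these UV-enriched candidates. An interphase containing crosslinked complexes retains more uncrosslinked protein too, so the untreated tubes cannot tell me the background in the treated ones, however well the replicates agree.

The essential change is to put both populations through one extraction. I will grow the auxotroph in light or heavy lysine, irradiate one culture, and mix equal amounts before breaking the cells. After purifying the complexes, I will digest a portion with Lys-C. With CL and nCL as the irradiated and untreated intensities, the bound share of recovered protein is (CL − nCL)/(CL + nCL). Threefold enrichment thus means just half is bound, and I will favor abundant hits above that level.

Next I will blot equal portions of undigested complexes from the tagged strains, with and without RNase. Only a stronger normal-sized band after RNase earns the word "binder," while no change leaves the question open.

The evidence for this approach comes mainly from human cells, so I will first check it with a known yeast binder and a nonbinder.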